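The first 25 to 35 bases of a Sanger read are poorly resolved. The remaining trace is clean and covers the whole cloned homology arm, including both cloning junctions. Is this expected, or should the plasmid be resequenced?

Yes, that's expected, and there is no need to resequence. The first 20 to 40 or so bases of a Sanger read are normally poor because the shortest fragments don't resolve well in the capillary.

Trim those bases and align the rest to your design. If the arm and both junctions match, with clean single peaks, carry on with the plasmid. For future reads, keeping the primer at least 50 to 100 bases from the first position you care about leaves room for that messy start.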